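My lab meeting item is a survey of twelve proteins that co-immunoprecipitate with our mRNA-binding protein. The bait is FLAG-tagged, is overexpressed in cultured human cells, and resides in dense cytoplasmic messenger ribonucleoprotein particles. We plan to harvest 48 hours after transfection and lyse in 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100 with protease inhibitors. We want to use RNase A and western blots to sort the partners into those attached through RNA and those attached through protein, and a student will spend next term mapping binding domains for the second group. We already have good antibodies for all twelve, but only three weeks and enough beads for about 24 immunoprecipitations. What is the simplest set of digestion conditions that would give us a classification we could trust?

The simplest option is one lysate split with and without RNase A. Losing a partner would be fairly informative, but the student's project rests on the partners that stay, so I need to ask whether they could stay while still attached through RNA.

Would the buffer stop the enzyme? RNase A needs no metal and tolerates Triton, protease inhibitors and 150 mM NaCl, so I can dismiss that. Cellular RNase inhibitor should be overwhelmed by a generous dose. Beads are not limiting either, since each eluate can supply several blots cut by molecular weight.

Specificity worries me more. RNase A cuts after pyrimidines and largely spares poly(A), so a bridge involving the tail and poly(A)-binding protein could survive. Dense particles, perhaps enlarged by overexpression, could also shield their RNA. More RNase A might help with access, but it is a poor remedy for the wrong specificity. RNase I cuts after all four bases and needs no divalent cation, so it suits this buffer.

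Could digestion itself mislead me? Stripping RNA can make RNA-binding proteins aggregate, causing bait loss or spurious retention. Digesting and then clearing the lysate before capture, and normalizing to recovered bait, should limit both.

I would therefore use three conditions: no enzyme, RNase A at 100 µg/ml, and that dose plus RNase I at about 1 U/µl, adjusted for the supplier's unit definition. I would incubate all three for 30 minutes at 25 °C before clearing and capture. Three independent lysates require 3 × 3 = 9 immunoprecipitations.

My first precaution would be a doubly digested, untagged control per replicate to reveal sticking to beads, making 9 + 3 = 12. My second would be measuring residual RNA on a portion of the beads, using a sensitively stained denaturing gel that can reveal protected fragments.

Only partners reproducibly retained above background after the double digest, with RNA largely gone, would go to the student. I expect most calls to agree between digests, though a few may fall away with RNase I. I would be fairly confident that the survivors are attached through protein, although not necessarily directly to the bait.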